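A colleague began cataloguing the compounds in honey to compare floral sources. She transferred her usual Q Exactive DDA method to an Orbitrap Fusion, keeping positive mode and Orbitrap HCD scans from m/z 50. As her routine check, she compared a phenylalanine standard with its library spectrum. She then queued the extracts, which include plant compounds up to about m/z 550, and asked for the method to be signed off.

The method needs another check before approval, because phenylalanine, at m/z 166, cannot reveal its likeliest weakness. Fusion HCD spectra underrepresent fragments lying more than about five times above the first mass. Her inherited setting therefore puts compounds over roughly 250 at risk of poor library matches, even while small ones look excellent.

She should move the first mass to 85, which shifts the approximate ceiling to 425. Light ions, such as the proline fragment at 70, belong in an additional injection from 50 for precursors under 250. If she needs fragments near 500, she should also test a start of 100.

Findings elsewhere are inconsistent, and 85 is only a working compromise. She should run phenylalanine, quercetin and a heavier glycoside with starts of 50, 70, 85 and 100, leaving collision energy and ion filling untouched. Heavy fragments or precursors whose absolute intensity recovers were being lost to the scan range. She should select the lowest start that retains them, and only afterward adjust collision energy, since these losses can mimic excessive fragmentation.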